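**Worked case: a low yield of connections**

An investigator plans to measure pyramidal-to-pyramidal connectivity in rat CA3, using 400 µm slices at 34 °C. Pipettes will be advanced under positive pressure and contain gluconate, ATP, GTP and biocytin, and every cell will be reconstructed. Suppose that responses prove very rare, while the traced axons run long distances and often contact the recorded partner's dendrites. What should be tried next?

Most people would first blame axons severed in slicing, but long axons that often reach their partners argue against that.

A less obvious feature is that every observation requires bringing a foreign mixture up to the structure being tested. Measuring agents can change living function without visible harm, and when all samples receive them, nothing in the data marks the change. Slow calcium indicators illustrate this: strongly expressed in mouse dentate neurons, they raise the excitability of the very cells whose activity they report.

Here the agent is internal solution expelled during the approach, and the function is transmission. If it is suppressed, the count falls, and working synapses are written off as mere contacts. Not every contact is a synapse, however, so anatomy cannot decide the matter.

The direction of the error is a particular fact about CA3. Whole-cell recording can mask its recurrent connections, possibly through spilled ATP and GTP, leaving 1% or less detectable where nucleotide-free pipettes or voltage imaging reveal 4–5%. The evidence for that size is thin.

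The next experiment should alternate standard and ATP/GTP-free internals between slices, matching age, temperature, subregion and spacing. Test roughly 500 directions with each, limit pressure and repeated approaches, and monitor rundown. Calculate the ratio of detection rates, allowing for clustering by animal, before attributing the silence to biology.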